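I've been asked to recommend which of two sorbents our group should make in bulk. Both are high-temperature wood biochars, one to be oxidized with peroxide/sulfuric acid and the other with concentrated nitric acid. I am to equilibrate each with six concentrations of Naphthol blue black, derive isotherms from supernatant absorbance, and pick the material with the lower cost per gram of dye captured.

A rushed costing could credit the nitric char with dye it never captured. That treatment can shift the band redward, depressing the reading at the calibrated wavelength. It can brown the liquid too, biasing capacity downward, and I can't assume the errors cancel. If the surface is disintegrating, as seems likely, that would explain why color can outlast washing.

Before fitting anything, I'll incubate each char in buffer alone under the isotherm conditions, centrifuge, and verify the pH. Part of the liquid gets known dye, and part serves as background. I'll subtract that background from scans of the dosed liquid and the assay supernatants, remembering that subtraction cannot repair the dye's own spectrum. I need the correct concentration for the added dye, plus the same position and shape as buffered dye for every measurable band.

Only then does uptake equal the concentration drop times volume over char mass. If chromatography recovers spikes properly, it may rescue a failing material. I'll name no winner until both isotherms rest on validated concentrations.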